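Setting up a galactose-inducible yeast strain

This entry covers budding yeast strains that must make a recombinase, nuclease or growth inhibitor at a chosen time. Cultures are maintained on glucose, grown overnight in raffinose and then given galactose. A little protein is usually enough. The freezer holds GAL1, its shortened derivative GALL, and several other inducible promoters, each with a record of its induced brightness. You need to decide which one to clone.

Start with single-copy, full-length GAL1, even when you need little protein. GALL looks safer because it is about 50-fold weaker when induced, but it leaks more in raffinose. There, the off state depends on Gal80 inhibiting Gal4, and complete inhibition needs two adjacent Gal4 sites. GALL keeps only one of the pair, which probably explains its leak.

1. Integrate each candidate as a verified single copy driving a fluorescent protein without a degron. Extra copies distort the comparison, and rapid degradation hides weak expression.

2. Measure steady-state fluorescence in every medium used before induction, above all raffinose. This step matters most, because glucose adds Mig1 repression and makes both GAL promoters look silent. Include synthetic systems if you are considering them, since they are not automatically tighter.

3. Subtract the signal of reporter-free cells grown in the matching medium, because autofluorescence varies with growth conditions.

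4. Calculate leak = corrected uninduced signal / corrected fully induced GAL1 signal. Use the same reporter, or cross-calibrated ones, so that all candidates share a scale.

5. Follow induction and shutoff in single cells with a destabilized reporter, which tracks changes promptly. Take the tightest promoter that is fast, strong and uniform enough. GALL tends to fluctuate and to fade after about 1.5 hours.

6. If GAL1 makes too much protein, test a shorter pulse or a destabilized protein. Both let you keep the tight promoter.

7. Maintain the finished strain on glucose, then count affected cells after raffinose growth and in an uninduced control at the last time point. Undetectable fluorescence does not exclude rare irreversible events.

8. If too many cells are affected, shorten the raffinose period or add a second control over the protein's activity.

Reporter rankings do not give event rates and may shift with strain or construct, so always complete step 7.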